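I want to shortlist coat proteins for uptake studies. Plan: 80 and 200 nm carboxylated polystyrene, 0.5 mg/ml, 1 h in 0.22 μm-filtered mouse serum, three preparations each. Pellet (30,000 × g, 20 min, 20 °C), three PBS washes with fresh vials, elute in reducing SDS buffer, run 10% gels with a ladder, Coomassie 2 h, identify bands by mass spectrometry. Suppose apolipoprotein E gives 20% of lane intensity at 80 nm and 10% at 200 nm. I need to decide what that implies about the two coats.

Apolipoprotein E makes up about twice as large a share of the tightly bound protein on the 80 nm particles as on the 200 nm particles. It is a major component of both coats and belongs on the shortlist.

Could it have reached the pellet without binding? Free serum proteins sediment less than roughly a millimetre in this spin, and the lipoproteins that carry ApoE either float or barely sink. Filtration has removed large debris. Three washes, each leaving perhaps 5% of the liquid, dilute residual serum roughly 8,000-fold, and fresh vials leave wall-bound protein behind. Any remaining carryover would be mostly albumin. ApoE is a minor serum protein, so reaching 10–20% of a lane means strong enrichment on the particles.

The percentages describe composition, approximately by mass, because each band is divided by its own lane total. They do not mean twice as many ApoE molecules per particle. A 200 nm sphere has 6.25 times the surface area, so if total protein per unit area is similar, it carries roughly three times as much ApoE at half the surface density.

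I'll record a twofold relative enrichment at 80 nm, with the spread across the three preparations, and take ApoE forward to test whether it promotes uptake through LDL receptor family members at each size.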